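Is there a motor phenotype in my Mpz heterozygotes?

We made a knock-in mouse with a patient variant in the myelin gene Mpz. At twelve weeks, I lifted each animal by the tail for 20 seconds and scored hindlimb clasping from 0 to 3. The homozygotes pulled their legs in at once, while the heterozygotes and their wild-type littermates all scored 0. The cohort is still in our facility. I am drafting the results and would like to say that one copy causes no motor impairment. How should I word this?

Best answer: For now, you can write "no clasping within 20 seconds". A mouse with mild neuropathy can hold its legs apart for a minute or two and only then gradually draw them in, whereas most wild types stay spread for six minutes. Your observation ended long before those two would look different.

Retest the heterozygotes and wild types as follows. The homozygotes have already shown their phenotype and can be spared the stress.

1. Get ethical approval for a six-minute suspension.
2. Hang each mouse by the tail from a fixed support, belly toward the camera, and film six unbroken minutes. Stop if it becomes distressed. Don't substitute short trials with rests, since the closure may depend on fatigue, although that is untested.
3. With genotypes hidden, measure the angle between the hindlimbs at 1–2 and 4–5 minutes. Your 0–3 scale could miss a gradual narrowing.
4. Use landmarks and frames chosen in advance. One sensible but unvalidated rule is to draw lines from the tail base to each heel every ten seconds, skip twisting or climbing frames, and average each window.
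5. Compare genotypes in each window using one value per mouse. Make the late angle primary, and report late minus early to describe the closing.

Your wild-type littermates define the normal range. If many of them close too, look at the setup and background strain. Also plot the angle for every minute, because these windows come from a single model at a single age.

Heterozygotes that start wide and end narrow may be mildly impaired, but you will need rotarod and nerve conduction to support neuropathy as the cause. If they stay wide, report that with the age and duration, bearing in mind that it rules out neither neuropathy nor later onset.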